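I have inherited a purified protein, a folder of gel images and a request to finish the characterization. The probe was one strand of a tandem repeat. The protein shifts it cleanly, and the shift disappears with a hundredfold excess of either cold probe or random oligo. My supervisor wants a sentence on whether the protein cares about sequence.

I can't write "nonspecific" from these lanes. That much competitor can capture the protein despite binding far more weakly, and nobody has tested the complementary strand, which could be the real favorite. Strong selectivity is still possible.

I'll titrate protein against each strand, the duplex and scrambles of matching length and composition by surface plasmon resonance. Fitting equilibrium response to R = Rmax × P/(Kd + P), with P the protein concentration, gives apparent dissociation constants. Their ratios will supply my sentence. Meanwhile, the preference is undetermined.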